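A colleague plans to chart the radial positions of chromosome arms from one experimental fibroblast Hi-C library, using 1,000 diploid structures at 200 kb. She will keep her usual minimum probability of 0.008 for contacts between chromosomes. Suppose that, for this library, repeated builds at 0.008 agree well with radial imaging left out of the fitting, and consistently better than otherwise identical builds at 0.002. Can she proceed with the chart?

An experimental Hi-C map comes from ligating nearby DNA fragments and counting the sequenced pairs. Random ligation and counting noise enter along the way, and they affect the rarest contacts most.

Removing rare contacts is a known problem when structures of this number and resolution are rebuilt solely from idealized, simulated fibroblast contacts. There, infrequent interchromosomal pairs jointly constrain chromosome placement, so stepping down to 0.002 recovers the reference radial positions and stopping at 0.008 fails to. For a real library, the way to choose is to build at both values, hold everything else constant and judge them against an independent measurement.

She already has that comparison. The imaging played no part in the fit, the 0.008 models match it well, and their lead holds on rebuilding. This does not identify why 0.002 does worse, but she needs no explanation to choose a setting for these data. She should keep 0.008, report the imaging comparison as her reason, and chart the arms as planned.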